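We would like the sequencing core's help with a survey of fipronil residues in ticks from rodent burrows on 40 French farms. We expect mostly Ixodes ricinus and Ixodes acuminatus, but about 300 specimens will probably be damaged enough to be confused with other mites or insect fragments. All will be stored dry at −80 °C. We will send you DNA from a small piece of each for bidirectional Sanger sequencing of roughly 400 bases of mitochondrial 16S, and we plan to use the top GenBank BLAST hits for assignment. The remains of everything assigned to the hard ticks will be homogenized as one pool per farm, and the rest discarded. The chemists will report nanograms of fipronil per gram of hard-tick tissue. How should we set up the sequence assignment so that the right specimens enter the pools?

My first worry is that top BLAST hits can name the wrong species, since GenBank contains misidentified ticks and Ixodes acuminatus is less well represented than Ixodes ricinus. But what decision does the name control? Both go into the same farm pool, so I only need to recognize the family Ixodidae, and swapping one Ixodes for another changes nothing.

Could a mite, insect or soft tick come out as a hard tick? With about 400 bases of 16S read in both directions, those groups are well separated. Even a hard tick missing from the database should match its relatives first. A short or poor alignment could mislead me, but that would be evident in the result.

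Might I be reading something other than the specimen? Rodent blood or a parasitoid could contribute DNA, and a predatory mite could have eaten a tick. I would expect the specimen's own mitochondria to dominate in most cases, with substantial mixtures showing in the traces. A failed or mixed read, though, would not show that the specimen is something other than a tick.

Does identification disturb the residue measurement? Dry storage at −80 °C preserves DNA without a solvent that could leach fipronil, and extraction reagents touch only the removed piece. Losing that small piece should barely affect a concentration based on the tissue actually pooled.

I would therefore keep the top-hit plan, searching each trimmed consensus against the unrestricted nucleotide database and pooling specimens whose best match is to Ixodidae over most of the read. My one precaution is to repeat failed, mixed or host-derived reads before discarding those specimens. I am highly confident that this will sort them well enough for the farm-level measurement.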